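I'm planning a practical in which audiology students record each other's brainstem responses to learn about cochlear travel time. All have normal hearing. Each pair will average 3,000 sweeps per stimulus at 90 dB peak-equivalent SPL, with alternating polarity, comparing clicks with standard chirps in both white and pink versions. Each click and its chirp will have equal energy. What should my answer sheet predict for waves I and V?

Best answer: Notice that your timing correction treats each frequency as having a private channel, although strong signals spill into other channels. Where that happens, a schedule that brings the channels into step can also split the input to a single channel into early and late portions. The net result is then a gain minus a loss.

In your students' ears, the spill is from low frequencies into the base of the cochlea, and the pink version makes it relatively stronger. An answer sheet based on travel time alone would promise the biggest improvement with pink, and students with good recordings would think they had made a mistake.

Tell them that a loud chirp both realigns the cochlear regions and diminishes the base's contribution, probably because the low-frequency and high-frequency drives there no longer coincide. Pink stimuli make that reduction larger, while the percentage gain from the apex stays about the same.

For white, predict a substantial increase in wave V and a smaller one in wave I, which depends more on the base. For pink, predict a modest increase in wave V and little or none in wave I. Have students calculate each percentage against the click of the same spectrum, then pool the class's values, and mark the predictions as trends resting on limited evidence.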